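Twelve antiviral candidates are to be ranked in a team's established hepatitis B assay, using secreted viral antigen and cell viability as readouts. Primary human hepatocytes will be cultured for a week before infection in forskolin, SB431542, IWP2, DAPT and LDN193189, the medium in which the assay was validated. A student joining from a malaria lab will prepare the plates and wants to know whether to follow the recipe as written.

**1. In what circumstances is this recipe a poor default?**

It is a poor default for *Plasmodium falciparum* assays in primary human hepatocytes infected after about a week of culture. There, the five compounds together support schizont number and size poorly, although three of them are useful alone. Such assays should use B27 medium with a single additive, either IWP2 for size and maturation or one of SB431542 and DAPT for numbers.

**2. Which fact decides the present case?**

The infection is hepatitis B, and the assay was validated in the complete cocktail. A medium should be judged by its effect on the infection being measured, and this one is already known to support the team's model. Its shortcomings with a malaria parasite do not count against that evidence.

**3. What should the student prepare?**

Cutting back to one compound would trade validated conditions for a choice based on an unrelated organism. The student should make up all five as written, include the usual vehicle and reference-drug controls, and rank the candidates in the established medium.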